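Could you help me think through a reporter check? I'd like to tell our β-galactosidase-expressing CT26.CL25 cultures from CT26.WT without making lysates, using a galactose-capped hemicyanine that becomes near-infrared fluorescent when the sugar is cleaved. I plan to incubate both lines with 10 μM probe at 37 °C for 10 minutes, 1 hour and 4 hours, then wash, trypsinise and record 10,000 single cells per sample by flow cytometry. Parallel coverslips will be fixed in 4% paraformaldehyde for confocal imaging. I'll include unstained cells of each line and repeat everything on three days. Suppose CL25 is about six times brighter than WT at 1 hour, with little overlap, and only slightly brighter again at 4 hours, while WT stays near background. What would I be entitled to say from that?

The probe can respond to more than the reporter, because both lines contain lysosomal β-galactosidase and the sugar cap might also hydrolyse slowly in medium. Either would have to generate substantial signal to obscure the distinction. WT remaining near background through four hours shows that both are minor here. Hemicyanines can also accumulate according to membrane potential, so two lines may load or retain dye differently. However, explaining a sixfold separation that way would require a large transport difference between closely related lines, whereas cleavage by the abundant enzyme known to distinguish them explains it directly.

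Washing and trypsinisation give the released dye time to leak out, but trypsin does not reach the cytosolic enzyme in intact cells. With matched handling, leakage would mainly shrink the difference, and the observed separation shows that enough dye survives. Paraformaldehyde is less neutral, since it collapses membrane potentials and may let an unanchored dye redistribute or wash out. That could alter the confocal pattern, but cannot affect the unfixed flow samples. Any claim about subcellular location would need live imaging.

The small rise after one hour could reflect cleavage balancing dye loss, limited substrate supply or self-quenching. It therefore does not show that the enzyme has stopped working, and brightness need not be proportional to enzyme amount. None of these possibilities undermines telling the cultures apart.

Reproduced on three days, the result would justify saying that the probe distinguishes intact CT26.CL25 from CT26.WT cells by flow cytometry, with about sixfold greater fluorescence and little overlap, consistent with cleavage by the β-galactosidase reporter. Incubation at 10 μM for one hour is a suitable routine check, and four hours adds little. The sixfold figure should be reported as a fluorescence ratio under these conditions, rather than a ratio of enzyme activities.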